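Watch paired whirlpools form as strong acid and base enter a shallow dish to switch a surfactant on and off, and you might credit surface tension. You would be too quick. They also form when a surfactant ingredient is missing, perhaps because the incoming liquids differ in density.

A gel can mislead in a related way. Some fluorescent probes for cathepsin enzymes mark serum albumin even after their reactive group is removed, for unexplained reasons, so total fluorescence overstates enzyme activity. Each effect is exposed by keeping the procedure intact and disabling only the supposed cause.

**Exercise**

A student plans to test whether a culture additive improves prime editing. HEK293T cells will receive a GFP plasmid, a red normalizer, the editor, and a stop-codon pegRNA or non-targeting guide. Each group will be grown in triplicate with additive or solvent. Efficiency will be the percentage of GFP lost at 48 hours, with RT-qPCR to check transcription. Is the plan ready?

**Solution**

Look at how much the reference leaves out: it eliminates delivery to the target along with the reaction there. Effects of delivery then swell the apparent yield of the reaction. Bringing nickase to GFP is like running the feeds or adding the probe, whereas writing the stop is like making surfactant or reacting with enzyme. Both efficiencies will tend to be high, and an additive that increased only the background would be declared an editing enhancer.

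The plan needs revising, because a targeted nickase can lower reporter protein without installing anything. Transcript levels can stay unchanged, so RT-qPCR will not catch it. Add Cas9 H840A nickase without reverse transcriptase, paired with the same pegRNA, under both additive and solvent. Compare each with its own non-targeting group to measure background. Then deep-sequence DNA collected at 48 hours, and claim improvement only if the additive raises the fraction of reads with exactly the intended edit.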